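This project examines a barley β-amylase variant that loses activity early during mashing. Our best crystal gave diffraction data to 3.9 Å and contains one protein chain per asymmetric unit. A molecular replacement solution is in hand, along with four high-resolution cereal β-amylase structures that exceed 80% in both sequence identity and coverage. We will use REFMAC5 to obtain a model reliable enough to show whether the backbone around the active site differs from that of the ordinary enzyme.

**Fixed settings.** All refinements will specify MAKE HYDROGEN NO. Including hydrogens in riding positions is tempting because they supply steric information without extra parameters, yet at this resolution REFMAC5 generally returns an R free about half a percentage point higher with them. X-ray weighting will remain automatic, because fixing a low weight seldom helps and resolution does not predict the best value.

**References.** The four structures satisfy our threshold of 75% identity and coverage, with identity above 85% preferred. We will order them by increasing sum of global and local r.m.s.d. to our model. ProSMART restraints will be prepared from the nearest one, two and three, the farthest one, two and three, and the full set.

**Refinement.** Each set will pass through two consecutive jobs. The first comprises 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2, without jelly-body restraints. The second comprises 20 cycles in which jelly-body restraints at sigma 0.01 replace the external ones. This separation lets the model borrow good geometry and then move towards our own observations. Two further candidates will use only backbone hydrogen-bond restraints or only jelly-body restraints.

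**Selection.** We will adopt the candidate minimising Q = R free + c × (highest MolProbity percentile − candidate's percentile). The coefficient c equals the spread of R free, maximum minus minimum, divided by the spread of percentiles, and is zero if all percentiles match.

**Validation.** We anticipate a drop in R free of two to three points, slightly flattered by selection. Ramachandran statistics should improve, and difference maps will guide rebuilding. Stalled refinement will prompt fresh molecular replacement with other conformations. Because the hydrogen effect is unexplained and may differ between releases, we will repeat the chosen protocol with hydrogens and record both R free and clashscore.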